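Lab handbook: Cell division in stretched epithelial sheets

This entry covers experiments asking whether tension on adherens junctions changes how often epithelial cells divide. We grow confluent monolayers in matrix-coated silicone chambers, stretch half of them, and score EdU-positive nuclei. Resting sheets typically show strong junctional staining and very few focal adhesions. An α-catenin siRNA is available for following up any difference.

Stretch also pulls on matrix adhesions and can activate focal adhesion kinase (FAK), even when those adhesions are barely visible. FAK promotes proliferation, so a simple stretched-versus-static comparison can miss junctional inhibition entirely.

1. Pair static and stretched chambers for vehicle, FAK inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA. Without inhibitor, knockdown may have no effect to remove.
2. Add PF-573228, initially 10 µM, two hours before stretching, and leave it in throughout. Treat static partners identically, because the drug can alter baseline growth.
3. Hold 20% stretch for eight hours, with 10 µM EdU during the last two, so that cells respond before labeling.
4. Stain spare chambers for basal FAK phospho-Tyr925 to verify that stretch raises it and the drug prevents this.
5. Divide each stretched EdU fraction by its static partner's, and compare log ratios across at least four experiments. Masking predicts ratios near one with vehicle, below one with inhibitor, and near one with added α-catenin knockdown.

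Findings differ between labs, so check the direction in your cells and confirm it by blocking FAK another way.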